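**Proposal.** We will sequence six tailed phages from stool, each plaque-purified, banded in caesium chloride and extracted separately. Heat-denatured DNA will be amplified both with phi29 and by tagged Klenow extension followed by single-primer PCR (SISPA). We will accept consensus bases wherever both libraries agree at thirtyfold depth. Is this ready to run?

**Review.** Acceptance rests on agreement, which means little if one fault can fool both methods. Two different stains can miss yeast in a blood culture, possibly because both depend on a tiny drop containing cells.

In stool viromes, SISPA run straight from reverse transcription into PCR can yield as much Microviridae as phi29, so it cannot validate their share. Both may favour single-stranded DNA, although reports vary and anyone profiling a community should check.

That distortion needs single-stranded genomes competing with double-stranded ones. Each tube here holds one purified tailed phage, whose genome is double-stranded, so there is no such mixture to skew. Run both libraries and call the consensus as proposed.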